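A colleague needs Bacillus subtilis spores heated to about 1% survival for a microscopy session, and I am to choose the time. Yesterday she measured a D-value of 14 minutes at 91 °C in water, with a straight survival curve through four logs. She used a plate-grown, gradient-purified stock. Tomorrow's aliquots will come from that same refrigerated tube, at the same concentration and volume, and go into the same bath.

Before reusing a D-value, I want to know which preparation it describes. Trouble arises when a number from purified spores is applied to lightly washed ones, which last longer in wet heat, particularly if they grew on plates. Here, yesterday's samples and tomorrow's come out of one purified tube. Her measurement already represents the material being treated, so the ordinary calculation applies.

Leaving 1% alive means a reduction of log10(100/1) = 2 logs. That falls comfortably inside the straight range she measured, and the liquid, concentration and temperature are unchanged. The exposure is therefore 2 × 14 = 28 minutes at 91 °C.

I will start the timer when a probe in a matching water tube reaches temperature, then move the aliquots onto ice at 28 minutes. She wants a particular surviving fraction, so I will not add an overkill margin. We will plate heated and unheated samples as usual to record the survival achieved. I can send her the time now.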